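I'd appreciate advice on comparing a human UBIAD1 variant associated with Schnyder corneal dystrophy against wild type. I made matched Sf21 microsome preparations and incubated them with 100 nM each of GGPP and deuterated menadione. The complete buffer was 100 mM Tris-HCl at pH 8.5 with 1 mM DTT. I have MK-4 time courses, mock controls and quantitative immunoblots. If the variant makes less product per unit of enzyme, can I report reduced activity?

Your MK-4 signal arises when UBIAD1 transfers a geranylgeranyl group to the labeled acceptor, so it reflects enzyme amount, time and buffer conditions. In microsomes, a millimolar magnesium supplement can depress this signal, even though it enhances the reactions with the shorter donors GPP and FPP. Your buffer contains no added magnesium, so that source of suppression is absent. The ordinary comparison is appropriate.

Convert the internal-standard ratios to MK-4 amounts and subtract the mock values. Fit a slope to the linear portion of each time course, then divide by UBIAD1 abundance from an unsaturated immunoblot. Express each variant value as a fraction of its matched wild-type value, and calculate a confidence interval across independent preparations. If that interval lies below one, report reduced MK-4 synthesis under these conditions. You need no magnesium correction or extra titration to support that statement.

Do give the full buffer recipe in your methods. Different labs obtain different metal responses, so check magnesium and pH afresh if you later move to purified protein or another expression system.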